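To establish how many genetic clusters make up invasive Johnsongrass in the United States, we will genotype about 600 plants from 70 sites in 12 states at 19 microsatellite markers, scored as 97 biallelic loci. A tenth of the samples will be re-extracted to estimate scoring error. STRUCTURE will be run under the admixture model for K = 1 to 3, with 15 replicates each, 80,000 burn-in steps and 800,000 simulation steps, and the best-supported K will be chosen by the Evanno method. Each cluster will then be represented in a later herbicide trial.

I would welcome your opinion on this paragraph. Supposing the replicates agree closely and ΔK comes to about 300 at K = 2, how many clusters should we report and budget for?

You should not report or budget for any particular number yet, because this design can only return K = 2.

Evanno's ΔK measures the bend in the likelihood curve at each K, so it needs results from both K − 1 and K + 1. With runs from 1 to 3, it can be calculated only at 2, which wins with no competitor. A value of 300 indicates a sharp bend relative to the variation among replicates, and close agreement inflates it because their standard deviation is the denominator. It is consistent with a strong first split, but you could see the same thing with four or eight clusters.

A ceiling comfortably above any plausible number would be harmless, even if it fell short of the 70 sites. Three is far too low for a partly selfing, rhizomatous weed sampled across 12 states. ΔK also tends to favour the uppermost division even over a wide range, so the herbicide trial could end up omitting distinct groups.

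Extend the runs to roughly K = 15 or 20, going higher if the likelihood is still climbing. Examine the likelihood curve and individual assignments alongside ΔK, rerun STRUCTURE within each major group, and compare the result with an ordination of the genotypes. This requires only more computing on the same data, and the trial budget should be set once it is done.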